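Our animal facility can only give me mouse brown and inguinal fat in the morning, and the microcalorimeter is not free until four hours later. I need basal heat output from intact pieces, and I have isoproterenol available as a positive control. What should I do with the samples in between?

Put them straight into 37 °C high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin, and keep them warm until loading, within six hours. Basal output should stay near fresh levels.

Avoid ice. Even with mitochondrial preservation buffer, it can halve brown fat's basal heat despite rewarming. Stimulated output survives, so your positive control would miss the loss.

The evidence leaves room for modest losses in warm medium too. Arrange one run with freshly cut tissue, and calculate held divided by fresh basal heat per gram for each depot, with a confidence interval.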